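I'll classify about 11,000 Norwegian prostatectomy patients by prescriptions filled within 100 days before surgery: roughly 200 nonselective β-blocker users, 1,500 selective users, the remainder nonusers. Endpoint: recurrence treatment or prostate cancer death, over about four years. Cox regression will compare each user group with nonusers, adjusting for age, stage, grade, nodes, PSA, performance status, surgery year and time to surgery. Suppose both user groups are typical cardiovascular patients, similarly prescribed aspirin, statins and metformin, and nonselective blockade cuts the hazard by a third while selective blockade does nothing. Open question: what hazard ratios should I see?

The comparison with nonusers carries both the drug's effect and whatever comes with being a cardiovascular patient. Aspirin, statins and metformin might lower recurrence somewhat, while obesity might raise it, and frailty might discourage salvage treatment. However, all these men were fit for prostatectomy, and you adjust for performance status and the main tumour predictors. As a rough illustration, a co-medication that lowered the hazard by 10% and was 40 percentage points commoner among users would move their ratio only to 0.96. Since your two user groups are alike, such bias would shift both similarly and show up in the selective estimate.

Misclassified exposure could dilute the benefit, because a filled prescription doesn't guarantee use and some users will refill outside the window. But 100 days fits a usual three-month supply, and missed nonselective users would barely affect a reference group of about 9,300. Even if a tenth of your classified users took nothing, the ratio would move only from 0.67 to about 0.70.

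The practical limit is the number of events among the 200 nonselective users. If roughly 20–25% of nonusers reach the endpoint, you would have about 30 events in that group and over 300 among selective users. That widens the nonselective interval without systematically shifting the estimate.

You should therefore see a hazard ratio near 0.67 for nonselective users, with a rough 95% interval of 0.47 to 0.96, and near 1.0 for selective users, with a rough interval of 0.9 to 1.1. The design should recover the pattern you have assumed, although power for the nonselective comparison is only around 60%, so a real benefit of that size could still give an interval that includes 1.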